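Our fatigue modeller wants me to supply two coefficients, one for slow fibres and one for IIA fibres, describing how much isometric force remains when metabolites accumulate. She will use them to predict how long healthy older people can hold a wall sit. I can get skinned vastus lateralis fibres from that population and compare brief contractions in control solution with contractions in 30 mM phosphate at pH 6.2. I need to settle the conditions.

I should measure both coefficients at 37°C, using the entire protocol of fixed ends, cool first activation and minimal length change. Temperature alters how strongly phosphate and acid depress force, so ratios from a cool bath would carry an error into every endurance prediction.

Fear of losing IIA fibres is no reason to accept that error. Handled this way, both types from healthy older vastus lateralis last through roughly three minutes of maximal isometric activation at 37°C, including in my high-phosphate, acidic solution.

I will clip each fibre at glutaraldehyde-fixed points 1–2 mm apart and set sarcomeres to 2.65 µm. At 15°C it gets 30 seconds of pre-activation, a contraction, relaxation and a length reset. Then I warm it over 1–2 minutes, re-zero force, pre-activate and record the plateaus, keeping total warm activation under three minutes. The exclusion threshold of 10% tension loss applies within each solution, so the intended drop between solutions does not count.

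I will allow for about one loss in twenty and send her each type's fatigue-to-control tension ratio at 37°C.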